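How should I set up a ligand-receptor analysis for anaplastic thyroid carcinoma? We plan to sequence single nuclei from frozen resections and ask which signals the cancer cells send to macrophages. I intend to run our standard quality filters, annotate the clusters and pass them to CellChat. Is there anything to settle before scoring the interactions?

Make sure your sender cells survive filtering. In some of these tumors, most nuclei carry high mitochondrial counts, including probable cancer cells that are scarce in other clusters. The customary 5% limit could leave CellChat scoring a remnant of the cancer.

Set the limit near 50%, which keeps that population, though nobody has benchmarked it against tighter values. Subcluster the high-mitochondrial nuclei and examine gene counts, intronic reads and several markers per lineage. Drop only profiles that are poor on all three, and score interactions with the rest included.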